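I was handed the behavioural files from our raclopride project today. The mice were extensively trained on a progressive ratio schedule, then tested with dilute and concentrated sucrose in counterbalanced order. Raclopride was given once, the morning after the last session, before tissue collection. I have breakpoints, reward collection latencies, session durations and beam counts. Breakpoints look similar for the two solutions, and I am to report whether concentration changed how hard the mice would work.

I first need to place the drug on the timeline. Had these sessions been run under raclopride, I would be wary of reading much into steady performance. A dopamine antagonist can cut spontaneous movement while leaving a well-rehearsed, cued routine intact, and I would need separate predictions for each.

But the only dose came after all the behaviour had been recorded. It cannot have suppressed anything in these files. This is a straightforward comparison of two rewards, and breakpoint is the right outcome for the question.

I will average breakpoint within each mouse at each concentration, subtract dilute from concentrated, and plot the differences. After checking for an order effect, I will report the mean difference and its confidence interval, with collection latency as a secondary measure.

If the interval is narrow and close to zero, I will say that concentration made little difference to willingness to work over this range. If it is wide, I will call the comparison inconclusive. The raclopride belongs in the tissue methods.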